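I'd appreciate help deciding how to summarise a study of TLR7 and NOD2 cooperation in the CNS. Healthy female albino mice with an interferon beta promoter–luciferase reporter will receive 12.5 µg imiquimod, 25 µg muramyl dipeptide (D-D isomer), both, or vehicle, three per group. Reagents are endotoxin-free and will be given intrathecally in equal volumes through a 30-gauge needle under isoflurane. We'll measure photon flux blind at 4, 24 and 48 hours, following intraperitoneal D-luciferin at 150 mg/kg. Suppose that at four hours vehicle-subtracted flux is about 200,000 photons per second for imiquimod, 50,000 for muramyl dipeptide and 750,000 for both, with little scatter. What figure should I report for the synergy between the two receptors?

The D-D isomer of muramyl dipeptide is the form normally used as an inactive control. NOD2 recognition is stereospecific and requires L-alanine followed by D-isoglutamine, so replacing the L-alanine with D-alanine removes agonist activity. As written, none of your groups receives a NOD2 agonist, and there is no figure you can report for synergy between TLR7 and NOD2.

The arithmetic itself is simple. Additivity predicts 250,000 photons per second, so 750,000 is three times that expectation, or an excess of 500,000. However, this would describe only an interaction between those two preparations at those doses. With the D-D isomer, I would expect the peptide alone to resemble vehicle and the combination to resemble imiquimod. Your supposed result would make me suspect a mislabelled vial, contamination with the active isomer or an effect independent of NOD2. Endotoxin-free reagents and tight replicates exclude none of these.

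Check the catalogue number and certificate of analysis first. If D-D is merely a slip in the protocol and the material is L-D, report a reporter response threefold above additivity at four hours, with the interaction estimate and confidence interval from a two-way model, noting the three mice per group. Otherwise, obtain the L-D isomer and keep D-D, alone and with imiquimod, as the negative control. Loss of the enhancement in NOD2-deficient mice would then establish that receptor's involvement.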